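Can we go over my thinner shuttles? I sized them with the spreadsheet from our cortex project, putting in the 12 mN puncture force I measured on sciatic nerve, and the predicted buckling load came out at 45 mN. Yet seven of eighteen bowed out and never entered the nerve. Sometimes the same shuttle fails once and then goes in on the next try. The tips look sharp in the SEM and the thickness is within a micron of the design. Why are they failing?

Most likely the spreadsheet assumes a pinned tip, while yours can slide or move with the nerve. Check its effective length factor, K. If it is 0.7, changing to 2 for a free tip reduces 45 mN to about 5.5 mN. If it is 1, you get about 11 mN. Both are below your 12 mN puncture force, so success depends on whether the tip catches, which explains the successful retries.

Film a few attempts from the side to choose the fix:

- If the nerve rolls, support it in a groove under slight tension.
- If the tip skates, clear loose fascia and approach perpendicular to the crown.
- If the tip stays planted but the shuttle bows, check for mount flex and confirm that you entered the full unsupported length.

I'd also shorten the exposed length with a guide or dissolvable PEG brace, aiming for about 30 mN with K set to 2. That means roughly 40% of the current length if the spreadsheet used 0.7, or 60% if it used 1.

If you can't spare the length, pre-puncture the epineurium with sharp tungsten before resorting to thicker shuttles. Inspect any that bowed for chips before reusing them.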